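Leftover acid in a culture engineered to turn acid into alcohol seems to call for a faster enzyme at the first step. Yet a much slower variant can give more alcohol and better growth in a fermenter, possibly because less of a damaging intermediate, an aldehyde, builds up.

The general point is that feeding a process harder can also feed whatever interferes with it, until the useful output falls.

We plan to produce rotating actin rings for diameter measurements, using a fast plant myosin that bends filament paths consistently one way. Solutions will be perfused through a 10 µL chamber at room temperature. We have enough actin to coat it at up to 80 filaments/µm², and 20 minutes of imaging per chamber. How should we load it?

Rings arise through collisions, so the heaviest coating is as tempting as the fastest enzyme. Actin density corresponds to enzyme activity and rings to alcohol, although the interference here is physical. Filaments first stream along the perfusion direction and must curve away to close into rings. Crowding appears to hold them in those streams, so a heavy coating could leave nothing to measure.

Rings form best at moderate density, near the onset of collective motion, and become later and scarcer well before the surface saturates.

1. Aim for 15 filaments/µm², starting with about 2.4 µM unlabelled filamentous actin and a trace of labelled filaments.
2. Bind without ATP, and wash out unbound actin.
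3. Check the density by dividing the labelled count by both the area and the labelled fraction.
4. Add ATP, record for 15–20 minutes, and measure rings after minute ten.
5. If streams persist, load less and check the wash.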